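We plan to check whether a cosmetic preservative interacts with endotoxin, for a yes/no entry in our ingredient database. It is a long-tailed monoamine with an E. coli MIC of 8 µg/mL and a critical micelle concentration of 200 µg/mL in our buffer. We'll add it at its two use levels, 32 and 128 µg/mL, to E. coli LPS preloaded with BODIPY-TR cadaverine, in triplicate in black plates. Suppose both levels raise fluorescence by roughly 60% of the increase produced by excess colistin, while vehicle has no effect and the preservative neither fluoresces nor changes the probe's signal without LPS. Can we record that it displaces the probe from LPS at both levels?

The probe begins bound to the anionic lipid A region of LPS, where its fluorescence is quenched. A cationic compound that competes for those sites releases it and raises the signal, as colistin does here. The question is whether the preservative could produce that rise by another route.

A long-tailed amine could form micelles that take up the probe and brighten it without any contact with LPS. However, both use levels are below the critical micelle concentration measured in this buffer, and the preservative leaves the probe's signal unchanged when LPS is absent. That control, together with its lack of fluorescence, also disposes of direct optical effects, while the vehicle control excludes the solvent. Loss of probe to the plate or to a precipitate would tend to lower the signal.

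The preservative could also insert its tail into LPS aggregates and form mixed assemblies below its own critical micelle concentration. Probe might then leave its quenched sites through charge neutralisation or repacking as well as through direct competition. This would matter for a claim about a binding site or an affinity, but each route requires interaction with LPS, which is what the database records. Both levels exceed the MIC, yet there are no cells in the wells to lyse and release interfering material.

The similar response across a fourfold concentration range is compatible with saturation of the sites accessible to a monoamine, and there is no reason it should match the maximum of a polycation such as colistin. A rise of about 60% of that maximum is ample for a yes/no call, although it says nothing about neutralising endotoxin activity.

There is little risk of a false positive with these controls. The entry can be recorded as yes, with displacement of BODIPY-TR cadaverine from E. coli LPS at both 32 and 128 µg/mL.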